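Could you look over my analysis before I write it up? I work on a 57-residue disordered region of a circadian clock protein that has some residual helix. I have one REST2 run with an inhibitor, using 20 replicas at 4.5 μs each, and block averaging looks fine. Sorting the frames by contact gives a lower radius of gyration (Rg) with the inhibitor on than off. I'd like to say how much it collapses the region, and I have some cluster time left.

Spend that time simulating the protein alone. Your inhibitor-off frames may be around 1 Å more expanded than a true ligand-free (apo) ensemble, despite good block averages, and that could account for all of the collapse. One proposed reason is that ligands capture compact conformations, leaving an extended and less well sampled remainder. The evidence is limited, so measure the offset for your own protein.

1. Set up the apo run with your existing force field, box and temperature ladder, aiming for 4.5 μs per replica. Until it finishes, say only that on and off frames differ.

2. Use the unscaled replicas. Count a frame as bound if any inhibitor heavy atom is within about 6 Å of a protein heavy atom.

3. Calculate ΔRg = Rg(bound) − Rg(apo), with error √(σ²bound + σ²apo) from blocking. This is the number for your paper. If it is within error, write that mean size does not detectably change. For the net effect at your simulated concentration, compare all frames with apo.

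4. Report how far the unbound frames lie from apo. If that is comparable to your on–off gap, you cannot cite the gap as collapse. Independent repeats will show whether the mismatch persists.

5. Look at helicity whatever ΔRg turns out to be. For every six-residue window, divide its RMSD from an ideal helix by 0.8 Å to get x, then sum (1 − x⁸)/(1 − x¹²) over windows to get Sα. Plot F = −RT ln P(Rg, Sα) separately for apo and bound.

6. Mark out a compact helical state, with the Sα threshold just above the main apo minimum and the Rg threshold around the compact basin. Compare its populations with errors, then vary both thresholds.

You may find that the inhibitor favours this state while leaving average size alone. Present any such shift as a prediction of your force field that awaits experimental confirmation.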